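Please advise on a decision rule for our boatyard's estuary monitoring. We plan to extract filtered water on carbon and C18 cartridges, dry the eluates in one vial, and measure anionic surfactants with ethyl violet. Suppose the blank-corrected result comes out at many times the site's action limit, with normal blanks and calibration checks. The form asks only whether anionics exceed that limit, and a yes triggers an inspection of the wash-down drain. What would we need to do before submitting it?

Your number comes from surfactant retained on two cartridges, eluted, dried and redissolved, and then measured through the colour it produces with the dye. In one estuarine water, at least, drying the eluates together gives lower readings than assaying them individually and adding. This matters near the detection limit, where a class may be missed, and it could matter when a result falls just under a threshold. In those cases I would keep the eluates apart.

Your supposed result is far above the limit, and you need only a yes or no. Any loss from sharing a vial would mean that the separate readings were higher still, so it cannot reverse your answer. Your ordinary procedure is adequate.

1. Filter the sample, record its volume, and extract it on both cartridges alongside a procedural blank.
2. Elute with 4 mL of acetonitrile, then 2 mL of 1:1 acetonitrile–acetone, then 2 mL of acetone. This sequence gives better yields for pooled estuarine extracts than acetonitrile alone.
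3. Dry the combined eluates and redissolve them in a measured volume of water, about 4 mL.
4. Use 1.1 mL in the ethyl violet assay and read it against your anionic standards. If it is above the calibration range, dilute another portion and repeat.
5. Allow for any dilution, subtract the blank, multiply by the extract volume, and divide by the sample volume.
6. Confirm that the result and the limit use the same units and reference surfactant, and compare them.

Other detergent classes give little reason to doubt such a clear excess. In standard mixtures, this assay tolerates cationics and nonionics at up to five times the anionic level.

With the result you describe, there is no need for another extraction. Answer yes on the form and arrange the drain inspection.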